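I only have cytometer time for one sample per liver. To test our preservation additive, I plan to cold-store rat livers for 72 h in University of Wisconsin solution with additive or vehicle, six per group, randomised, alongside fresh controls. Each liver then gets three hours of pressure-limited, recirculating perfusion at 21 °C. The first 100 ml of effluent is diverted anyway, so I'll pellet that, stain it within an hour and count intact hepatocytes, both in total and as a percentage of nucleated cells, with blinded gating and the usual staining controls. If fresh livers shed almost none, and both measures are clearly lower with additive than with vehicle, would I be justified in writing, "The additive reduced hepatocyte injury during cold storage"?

The claim requires the number of intact hepatocytes in the early effluent to track the amount of hepatocyte injury in the liver. Randomisation, blinded gating and staining controls protect the comparison, while near-zero shedding from fresh livers would show that surgery and perfusion alone release few cells.

Sample volume is the first consideration. A rat liver of about 10 g holds a few millilitres in its vessels, so 100 ml is ample to wash out loose cells from perfused regions. At an assumed 10–20 ml per minute, however, it covers only the first five to ten minutes. Under a pressure limit, poorly perfused regions may contribute little. If the additive improved flow, this should work against the hoped-for result, but its effect on flow is unknown.

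The next consideration is what the sample represents. The liver contains roughly a billion hepatocytes, so even a million recovered cells would be 0.1% of the total. To be counted, a hepatocyte must detach, cross the sinusoidal lining, travel along channels narrower than itself and survive pelleting. Injured cells that stay attached are missed, as are cells that rupture. A small change in the chance of escape could therefore outweigh a large change in the number injured.

That chance is unlikely to be fixed. Sinusoidal endothelium is especially vulnerable to cold storage, and extensive disruption is expected by 72 h. An additive that preserved the lining or cell adhesion could sharply reduce shedding while leaving hepatocytes equally injured. Fresh controls cannot distinguish these explanations, because both their lining and their hepatocytes are healthy. Nor does agreement between total and percentage settle it, since both share a numerator and can fall together when hepatocytes are retained.

The proposed result would thus support “The additive reduced hepatocyte shedding into the initial effluent after cold storage,” but would not by itself justify the sentence about injury.

The plan should keep the single cytometry sample and add one measurement that needs neither cell detachment nor cytometer time. Assay alanine aminotransferase in the supernatant of that first 100 ml and in the recirculating perfusate, expressed as total release per gram of liver. If release also falls, with the later perfusate showing that it was not merely delayed, the claim of reduced hepatocyte injury is justified.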